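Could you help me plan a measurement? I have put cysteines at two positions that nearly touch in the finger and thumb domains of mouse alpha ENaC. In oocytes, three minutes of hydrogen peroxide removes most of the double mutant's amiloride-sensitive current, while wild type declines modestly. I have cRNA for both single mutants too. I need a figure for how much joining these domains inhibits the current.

Dividing by wild type could overstate the inhibition, because peroxide can suppress current through one unpaired cysteine, in a way DTT does not reverse.

Give fresh oocytes expressing each of your four constructs 1 µM copper sulfate for about 40 seconds, wash, then apply 10 mM DTT for one minute. Look for a loss unique to the double mutant that survives washing and reverses with DTT. Test both singles with peroxide and DTT too, and take your figure from whichever oxidant disturbs the controls least. These copper conditions rest on one cysteine pair, so check wild type first.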